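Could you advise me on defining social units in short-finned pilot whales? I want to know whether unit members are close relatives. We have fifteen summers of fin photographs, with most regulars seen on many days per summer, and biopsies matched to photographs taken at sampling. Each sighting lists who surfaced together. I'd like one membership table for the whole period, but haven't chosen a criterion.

Biopsies assigned to the wrong animal are a common headache, but your photographs at sampling should take care of that.

Be careful about compressing fifteen years into one table. If a few repeated encounters establish a tie for good, the table records who has ever kept company, and loses when and how consistently they did so.

In sperm whales, linking animals seen within two hours in two different years can lump gradually merging units, or matrilines that often separate. So many ties cross the join that looking for a single bridge misses it. I can only suspect the same in your pilot whales, but combining different families would make their units look less kin-based.

Use repeated association to draft the table, leaving genotypes aside, then test it summer by summer. Calculate the half-weight index, 2x/(a+b), where x counts days together and a and b count each animal's days identified. Look for modularity above about 0.3, and follow the resulting subsets through time. Where they begin apart and become lasting companions, enter two units and the timing of their merger. Where they come and go, enter one with named modules. Don't count thinly sampled summers as evidence of cohesion, and run the kinship analysis with the subsets both joined and divided.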